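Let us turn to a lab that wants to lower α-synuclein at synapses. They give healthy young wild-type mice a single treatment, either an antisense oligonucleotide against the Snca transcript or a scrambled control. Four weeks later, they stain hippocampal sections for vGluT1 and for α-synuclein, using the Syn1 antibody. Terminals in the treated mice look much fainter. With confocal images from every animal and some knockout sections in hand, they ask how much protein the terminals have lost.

Can we take fainter to mean less protein? There is a setting in which I would hesitate. Syn1 binds residues 91–99, at the edge of the fibril core. Where α-synuclein is aggregating, as it does after fibril seeding, that site may become hidden, and you would confirm any loss with an antibody to the distant C-terminus.

But look at what these mice received. They are healthy young animals given only an oligonucleotide, which reduces how much protein they make. Nothing here drives aggregation, so Syn1 alone will do the job.

Draw your terminal outlines from the vGluT1 channel, so that faint terminals are still counted. Measure Syn1 inside each outline, subtract background, and average to get one value per mouse. Percent loss is then 100 × (1 − treated mean / control mean). Count terminals per area as well, to see whether their number has changed. If you want a positive fraction, set one cutoff from the knockout sections and apply it to both groups. You can then report the dimming as knockdown.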